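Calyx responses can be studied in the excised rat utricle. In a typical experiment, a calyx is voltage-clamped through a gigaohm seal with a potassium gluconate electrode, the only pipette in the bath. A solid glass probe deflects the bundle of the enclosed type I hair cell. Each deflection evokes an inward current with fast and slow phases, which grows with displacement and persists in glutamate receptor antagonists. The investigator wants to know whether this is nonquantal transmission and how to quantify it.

The response can be read as nonquantal transmission and measured in the standard way. A similar waveform needs more caution when the hair cell is driven through its own potassium-filled pipette. If that electrode loses its seal, depolarizing commands eject potassium onto the calyx and imitate a synaptic response. Here the stimulus comes from a solid probe, which holds no solution and passes no current, so that source of potassium does not exist.

Average the repeated sweeps at each displacement and subtract the prestimulus baseline. Measure the early current and the end-of-step current in fixed windows, and plot each against displacement. If the relation saturates, fit a Boltzmann function to obtain its midpoint and operating range. Measure latency from the start of probe movement, and fit the slow phase with one or more exponentials. As in any whole-cell recording, monitor series resistance and check that the stimulus does not move the recording electrode.

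Report the graded, antagonist-resistant current as nonquantal. Dividing it between cleft potassium accumulation and resistive coupling requires further experiments.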